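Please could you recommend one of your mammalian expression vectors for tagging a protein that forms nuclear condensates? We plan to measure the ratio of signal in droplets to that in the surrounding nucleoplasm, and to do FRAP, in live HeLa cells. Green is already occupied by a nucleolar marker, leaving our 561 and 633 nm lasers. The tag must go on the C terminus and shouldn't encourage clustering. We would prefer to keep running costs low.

I'd choose a C-terminal mScarlet-I vector. The tag is bright, monomeric, bleachable at 561 nm and needs no dye. I don't supply vectors, but Addgene carries suitable ones.

1. Use an N1-style backbone, omit your stop codon and add a flexible linker of about ten residues.
2. Start with 100 to 250 ng per 35 mm dish and image dim cells after 24 hours, since overexpression drives condensation. Swap CMV for PGK if necessary.
3. Include a tag-only control, subtract background and avoid saturated pixels.
4. For FRAP, bleach fixed cells too, to check for recovery from the fluorophore itself.

HaloTag with JF646 at 633 nm is better if signal or photostability proves limiting, though you'll keep buying ligand.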